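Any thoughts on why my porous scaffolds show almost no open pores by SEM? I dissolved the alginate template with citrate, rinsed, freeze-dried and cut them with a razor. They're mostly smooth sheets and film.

My best bet is that the pores collapsed during drying or were smeared shut by the razor, since soft hydrogels readily turn into sheets and film this way. Before changing the recipe, look at a wet slice, ideally by confocal after soaking in high molecular weight fluorescent dextran (500 kDa or more). Template-sized cavities that fill with dye mean the pores are open and the SEM preparation is probably at fault.

These are the causes I'd consider, in order.

1. Freezing and drying destroyed the structure. Ice pushes polymer into sheets, and any thawing collapses it further, often with obvious shrinkage. Rinse well in water, blot, freeze small pieces rapidly in liquid nitrogen or nitrogen slush, and load them still frozen into a cold dryer for 24 to 48 hours.
2. You're imaging a smeared cut or the outer skin. Snap the sample under liquid nitrogen before drying, mount it fracture face up, coat with 5 to 10 nm of metal, and image at 2 to 5 kV. Fracturing a leftover dry piece is a quick test you can do today.
3. Alginate remains and has dried into a film. Citrate removes calcium, but long chains, even from low-viscosity grades, can stay trapped in a crosslinked matrix. Wash thin pieces in 50 mM citrate or EDTA at pH 7.4 and 37 °C for two days with several changes, then in saline and water. This clears some scaffolds and not others, so check the center. Toluidine blue staining against a template-free control will reveal residue if your matrix isn't itself strongly anionic, or you can template with fluorescein-labeled alginate. If it persists, remake the template from shorter chains and check again. To shorten them, stir 20 mg/mL alginate, covered, at 80 °C for three days, dialyze against water (3.5 kDa cutoff) and freeze-dry.
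4. The pores never connected. If the wet slice shows isolated cavities that exclude dye, pack the template until the particles touch and remove excess precursor. If there are no distinct cavities, precursor may have soaked into the alginate, so shorten the time before curing.

If freeze-drying still flattens them, use graded ethanol and critical point drying, accepting some shrinkage, or cryo-SEM. Run a template-free gel alongside, because ice makes convincing pores of its own, and take your pore sizes from the wet images.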